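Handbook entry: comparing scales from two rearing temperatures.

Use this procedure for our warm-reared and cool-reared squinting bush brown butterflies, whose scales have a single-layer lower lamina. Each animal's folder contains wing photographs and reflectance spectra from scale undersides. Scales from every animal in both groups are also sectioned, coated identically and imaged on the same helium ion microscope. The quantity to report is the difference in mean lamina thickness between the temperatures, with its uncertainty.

Thicknesses read from identically prepared sections can be compared directly. Trouble arises when converting between thickness and reflectance: measured peaks and troughs often fall 40–80 nm redward of calculations using an index of 1.56, mimicking an extra 20–25 nm that tilt and coating cannot explain. Here every animal is sectioned, so no conversion occurs.

1. Tilt each section until its visible face changes from upper to lower. This brings the measurement site within about 5° of edge-on.
2. Collect at least twelve readings across three scales per animal and scale type, because thickness varies locally and cover and ground scales may differ.
3. Average by animal within each type, since readings from one butterfly are not independent.
4. Report the difference between group means with its confidence interval. Apply no optical offset, because none of these values came from a spectrum.
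5. Archive the spectra with their sections. The optical offset is not found consistently across labs, so anyone later inferring thickness from color should use these pairs to check and calibrate it.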